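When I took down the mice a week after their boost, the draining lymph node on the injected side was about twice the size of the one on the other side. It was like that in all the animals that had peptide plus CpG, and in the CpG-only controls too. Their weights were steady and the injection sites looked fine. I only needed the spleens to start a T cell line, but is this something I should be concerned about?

No, that is the expected response to CpG. It stimulates TLR9 on B cells and dendritic cells, causing lymphocyte recruitment and proliferation in the draining node, and a doubling a week after a boost is unremarkable. Seeing it in the CpG-only controls fits an adjuvant effect, while steady weights and healthy injection sites suggest the regimen was well tolerated.

Note it in your records and carry on with the T cell line. Node size does not tell you whether the peptide primed a response, which will show on restimulation. Next time, consider collecting the draining nodes from the immunised mice as well, since they can be a useful extra source of specific T cells.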